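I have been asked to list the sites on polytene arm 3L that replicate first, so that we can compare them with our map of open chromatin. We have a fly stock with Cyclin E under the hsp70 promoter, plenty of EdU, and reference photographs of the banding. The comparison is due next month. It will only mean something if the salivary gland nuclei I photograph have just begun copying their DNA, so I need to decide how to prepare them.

I should pulse the larvae at 35 °C for 30 minutes and dissect 70–90 minutes after the pulse ends. The usual 37 °C delays and scatters S phase entry, probably because cells recover unevenly from a transcription block. Later sites would then creep into my list and distort the chromatin comparison. I will pick larvae about to pupate, since their natural S phases have largely ended. The evidence for this temperature is qualitative, so I will first check for early labeling patterns at ten-minute intervals from 60 to 100 minutes, beside unshocked controls.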